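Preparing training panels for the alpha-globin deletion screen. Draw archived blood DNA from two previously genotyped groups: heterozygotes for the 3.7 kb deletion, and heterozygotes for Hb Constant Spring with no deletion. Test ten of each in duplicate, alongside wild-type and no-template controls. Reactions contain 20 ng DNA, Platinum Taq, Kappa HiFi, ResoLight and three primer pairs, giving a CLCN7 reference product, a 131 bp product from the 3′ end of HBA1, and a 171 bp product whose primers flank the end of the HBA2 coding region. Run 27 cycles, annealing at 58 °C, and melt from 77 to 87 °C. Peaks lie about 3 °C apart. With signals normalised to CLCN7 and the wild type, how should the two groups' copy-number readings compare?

It helps to follow each template through the reaction. On the usual 3.7 kb deletion chromosome, the remaining hybrid gene has an HBA2-like 5′ end and an HBA1-like 3′ end. At each annealing step it accepts your HBA1 primers but offers no target for the HBA2 pair. These carriers therefore start with two HBA1 targets and one HBA2 target.

The Constant Spring allele carries a single T-to-C change in the HBA2 stop codon, which could cause allele dropout if it lay under a primer. Your primers flank that position, however, so they meet normal sequence and should copy both alleles equally.

The change could also affect melting. Mutant and normal strands that reanneal late in cycling form mismatched duplexes, which open earlier. To mimic a deletion, much of the HBA2 product would have to melt about 3 °C early, alongside the neighbouring peak. One mismatch in 171 bp should cost roughly 1 °C, while the mutant homoduplex shifts upwards by only a few tenths of a degree. That could produce a shoulder, but the fluorescence loss should remain largely within the HBA2 transition.

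The deletion heterozygotes should therefore read as two HBA1 copies and one HBA2 copy, with a clearly reduced HBA2 signal, nominally half the wild-type value. The Constant Spring heterozygotes should read as two copies of each, like the wild type, perhaps with a slightly broader HBA2 peak. The panel will usefully show trainees that normal copy number does not exclude non-deletional alpha-thalassaemia.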